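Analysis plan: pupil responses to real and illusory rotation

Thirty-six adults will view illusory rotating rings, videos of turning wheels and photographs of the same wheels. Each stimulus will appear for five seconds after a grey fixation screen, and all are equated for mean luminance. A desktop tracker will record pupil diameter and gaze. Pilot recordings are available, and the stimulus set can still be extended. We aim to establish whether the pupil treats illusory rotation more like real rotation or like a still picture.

**Primary outcome.** We will subtract the mean of the 200 ms before onset from each trial and average from zero to five seconds in all conditions. We will retain the opening seconds because category differences can appear by 350-500 ms, including a short-lived constriction to illusions. A late window would miss that dip, inflate the illusion score and potentially present recovery as dilation. Keeping the brief common response costs only slight dilution.

**Timing.** Before examining the main data, we will identify where the pilot category traces stop overlapping. We expect about 350 ms, but evidence for this value is sparse, and brighter onsets may extend the initial constriction. Any secondary analysis excluding the common response will start at that point, without assuming that the light reflex has finished.

**Early slope.** For each participant and category, we will fit diameter = a + b × time over 400-650 ms, adjusted beforehand if the pilot requires it. Paired comparisons of b will test for divergence. A negative b will indicate constriction even if the overall mean is close to zero.

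**Time course.** Since five-second averages weaken transients, we will also report means before and after two seconds, display entire traces and state whether removing the first second changes any conclusion. We will check plateaus in absolute units, as diameters near 8 mm leave little room for dilation.

**Physical controls.** Each illusion will be paired with rings whose segments are reordered to abolish apparent rotation. We will preserve luminance, colour and shapes, and match contrast and spatial frequency as closely as possible.

**Perceptual test.** After recording, participants will rate motion in every image. For each image, we will compare those who saw rotation with those who did not, and verify similar gaze stability. We will report trial counts, which may be small. Early differences will be described as stimulus-specific unless the controls support a perceptual contribution.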